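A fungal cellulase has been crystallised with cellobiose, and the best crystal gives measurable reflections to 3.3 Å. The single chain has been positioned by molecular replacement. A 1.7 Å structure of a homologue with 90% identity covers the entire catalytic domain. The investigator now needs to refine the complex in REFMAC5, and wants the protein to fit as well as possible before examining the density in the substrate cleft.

With data worse than 3 Å, omit riding hydrogens by specifying MAKE HYDROGEN NO. Despite requiring no additional parameters, they generally increase R free in REFMAC5 by approximately half a percentage point. The effect is unexplained, and paired runs will show whether it holds in a given version. Retain automatic X-ray weighting. Refine for 40 cycles under ProSMART homologue restraints, then for 20 under jelly-body restraints alone, at sigma 0.01. This sequence usually serves better than combining the two, because the model is first guided by the homologue and then freed to fit the observations.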